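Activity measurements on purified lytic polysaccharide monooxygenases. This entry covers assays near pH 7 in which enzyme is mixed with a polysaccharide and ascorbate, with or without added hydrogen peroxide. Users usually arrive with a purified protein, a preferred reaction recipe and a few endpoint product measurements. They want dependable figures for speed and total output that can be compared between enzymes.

Phosphate can slow copper reduction about tenfold and hasten inactivation while leaving initial rates intact. An endpoint mixes these properties, so measure each separately.

1. Prepare MOPS, your intended buffer and another, such as Bis-Tris, at matched pH and temperature. MOPS provides the reference.

2. Titrate 0–500 mM phosphate into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂. Read initial slopes at 469 nm. This flags inhibition but does not establish slower polysaccharide cleavage.

3. Record complete polysaccharide progress curves in every buffer, starting near 100 µM ascorbate and 50–100 µM H₂O₂. Without added peroxide, rates usually reflect its slow generation and can understate capacity a hundredfold or more. Use a peroxide electrode or rapid quenching, and dilute fast enzymes to about 50 nM to resolve the slope.

4. Add fresh enzyme whenever a curve flattens with peroxide remaining. Renewed consumption indicates inactivation.

5. Vary ascorbate (25–800 µM) and substrate separately. One reduction supports about twenty cleavages, so slow reduction matters only when reductant is scarce or scarce or inaccessible substrate lets peroxide reoxidize the copper. A buffer gap that widens as either falls suggests this limit. At high ascorbate, copper from damaged enzyme can generate peroxide and inflate yields.

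6. If possible, follow reduction by anaerobic stopped-flow fluorescence. The slope of observed rate constant against ascorbate concentration is k_red. Reduction is not limiting when k_red × [ascorbate] greatly exceeds v/n, where v is turnover rate per enzyme and n is cleavages per reduction. Slow assays usually pass this test and therefore cannot exclude inhibition.

7. Report reduction, initial rate and total turnover with the buffer named. Never apply a blanket correction, because they respond differently.

Evidence is limited to very few enzymes at one pH, and some LPMOs may barely respond, so test each. The pattern in step 5 is inferred for phosphate from cyanide inhibition. Protection by organic buffers through radical scavenging remains unproven.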